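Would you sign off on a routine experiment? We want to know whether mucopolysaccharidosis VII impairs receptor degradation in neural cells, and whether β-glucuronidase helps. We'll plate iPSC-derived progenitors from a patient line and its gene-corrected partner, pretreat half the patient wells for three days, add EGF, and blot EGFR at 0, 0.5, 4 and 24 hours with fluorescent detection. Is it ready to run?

Reviewers usually ask about genetic differences between lines, and your corrected partner answers them. I would hesitate over something else, which is that a broad question is resting on one cargo at one developmental stage. Cells have several ways to bring material in for disposal, and their reliance on each can change as they mature. A narrow sample may land entirely on what still works.

EGFR in progenitors is likely to be such a sample, leaving you to conclude that nothing is wrong and the enzyme adds nothing. In this disease, even neurons can degrade EGFR normally while leaving the coxsackievirus and adenovirus receptor (CAR) undegraded. Enzyme corrects that, and progenitors show no defect with either receptor. CAR's raft-dependent uptake is a possible reason, though neither the explanation nor the pattern's reach across patients is established.

Please make two changes before starting. Differentiate all three groups into neurons, keeping progenitors as a stage comparison, and add separate wells for CAR. Stimulate those with recombinant canine adenovirus type 2 fiber knob protein. Bind each ligand at 200 ng/mL for 15 minutes at 4°C, then replace it with ligand-free medium at 37°C. Keep your EGFR times and try 0, 0.5 and 2 hours for CAR. These are progenitor settings, so adjust them until the corrected neurons lose each receptor clearly. Then express receptor over actin as a percentage of baseline, and draw a separate conclusion for each receptor at each stage.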